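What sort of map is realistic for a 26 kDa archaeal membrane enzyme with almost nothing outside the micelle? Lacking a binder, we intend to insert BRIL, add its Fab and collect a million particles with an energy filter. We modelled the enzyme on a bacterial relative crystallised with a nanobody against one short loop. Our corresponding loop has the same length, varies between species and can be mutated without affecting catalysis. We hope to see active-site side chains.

Best answer: Your particles will be lined up by something other than the part you care about. If those two parts can rock against each other, each image puts the interesting part in a different place, and a large dataset may simply give a well-measured smear. For you, the rocking would occur where BRIL joins the enzyme. I'd suspect a crisp Fab and a much poorer active site, though some BRIL fusions do work.

That relative offers another route. Graft its nanobody-binding segment into your enzyme, splicing where the backbones match, with the register intact and no linkers. Bring along any adjacent residues that prop up the loop or contact the nanobody. Then adapt the nanobody's framework for NabFab, the universal anti-nanobody Fab, and add the elbow-stiffening nanobody.

Such grafts can resolve side chains where BRIL fails, probably by being stiffer, but the support comes from one mitochondrial carrier and your fold is less certain. Check catalysis against wild type and coelution of the full complex. A small pilot should then tell you whether the enzyme's own helices are gaining detail.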